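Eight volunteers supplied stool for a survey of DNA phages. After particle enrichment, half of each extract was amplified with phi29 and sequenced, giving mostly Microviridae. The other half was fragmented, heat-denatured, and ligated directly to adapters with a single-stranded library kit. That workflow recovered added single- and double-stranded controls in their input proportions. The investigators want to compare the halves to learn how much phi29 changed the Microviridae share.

Let M be the mass of Microviridae DNA in an extract and D the mass of other viral DNA. If a workflow recovers the first group k times as efficiently as the second, its Microviridae read fraction is p = kM / (kM + D). The read odds are then p / (1 − p) = kM / D.

Dividing one workflow's odds by another's cancels M / D and leaves the ratio of their preferences. This isolates the effect of phi29 only when the comparison workflow has k near one.

That condition is doubtful when the comparison uses tagged reverse transcription run directly into PCR. Reverse transcriptase copies single-stranded DNA, and leftover primer may furnish the second tag, allowing both workflows to favor the same genomes.

Here, all the DNA was made single-stranded and ligated without preamplification. There was no tagged random priming, and the controls support k near one. The ordinary paired comparison is therefore appropriate.

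1. Map both halves to the same combined assemblies and gut virus catalog, so that reference choice cannot create a difference.
2. Exclude control reads, and calculate the Microviridae fraction of viral reads in each library.
3. Subtract the ligation fraction from the phi29 fraction for each volunteer to obtain the change in share.
4. Convert both fractions to odds and divide the phi29 odds by the ligation odds. A value near one indicates little distortion, while a larger value estimates the enrichment.
5. Report the median and range across volunteers, preserving the pairing because communities differ between people.
6. Repeat the family summary without Microviridae and Caudoviricetes to examine rarer groups.

Amplification preferences are not consistent from one lab to another, so check the factor afresh before applying it elsewhere. For these samples, a lower share in the ligation libraries can be read as inflation by phi29.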